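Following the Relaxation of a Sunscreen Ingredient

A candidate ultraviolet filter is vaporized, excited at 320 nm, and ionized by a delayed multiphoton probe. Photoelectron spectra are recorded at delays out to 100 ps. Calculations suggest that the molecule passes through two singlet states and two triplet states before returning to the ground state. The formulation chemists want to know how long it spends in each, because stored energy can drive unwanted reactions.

Before fitting, establish which states the probe can detect. Ionization tends to remove the excited electron and leave the hole where it was. An intermediate with a deep hole therefore connects mainly to a high cation state. If that state is out of reach, even a slow step can vanish from the data, and a good fit will describe a cascade that is too fast.

1. Calculate the dominant configuration of every state, treating triplets separately. Flag triplets with no low-lying singlet counterpart, because seeing the singlets does not establish their visibility.

2. Remove the excited electron from each configuration to identify its cation state. Estimate the electron kinetic energy as eKE ≈ E(probe) − [E(correlated cation) − E(excited state)]. Use the total probe photon energy, and evaluate both states at the excited state's geometry. Negative or marginal values mark possible blind spots.

3. For flagged states, use an extreme-ultraviolet probe and inspect high binding energies. Finer delay steps cannot open a closed channel.

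4. Record broadband transient absorption in an alkane at the same pump wavelength, ideally before further beam time. Use magic-angle polarization, subtract the solvent response, and correct the chirp. Sample the few-picosecond range densely in both experiments.

5. Fit separate spectral regions with sequential kinetics convolved with the instrument response. Look for a decay matched by a rise, and check product bands against calculated excited-state absorptions.

6. Compare time constants between techniques. An intermediate that accumulates cannot be emptying too quickly to see. Vibrational cooling can mimic this behavior, so try a second solvent and seek gas-phase corroboration.

Report solution lifetimes separately, since they can differ from gas-phase values by an order of magnitude. Attributing a missing step to a deep hole remains an inference until ionization calculations or a higher-energy probe test it. If all the cation states are comfortably accessible, consider fast decay or spectral overlap.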